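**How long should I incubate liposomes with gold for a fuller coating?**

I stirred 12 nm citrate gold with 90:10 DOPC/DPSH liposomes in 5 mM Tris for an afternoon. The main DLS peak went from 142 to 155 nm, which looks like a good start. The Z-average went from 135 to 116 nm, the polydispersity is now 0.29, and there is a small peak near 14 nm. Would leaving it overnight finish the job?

**Best answer**

More time is unlikely to help. The lower Z-average, broad distribution and small peak indicate free gold, and your main peak can shift that far without binding. The phosphate on DPSH makes your liposomes negative, so they repel citrate gold before sulfur can touch it.

Confirm this by zeta potential, then make the membrane positive by switching to 65:25:10 DOPC/DOTAP/DPSH by mass. Extrude, and add 100 µL at 3 mg/mL to 220 µL of stirred gold (about 1 mM in atoms). Give it two hours of stirring at room temperature. Treat those amounts as a first guess, and raise the loading as far as you can without clumping.

Using the new bare vesicles and the colloid as references, success means that the Z-average climbs roughly 15–45 nm, extra peaks are absent, and polydispersity is about 0.2 or lower. You should also see a less positive zeta potential and a background-subtracted plasmon peak about 10 nm redder. Since DOTAP also captures gold, don't call the attachment covalent without a thiol-free control.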